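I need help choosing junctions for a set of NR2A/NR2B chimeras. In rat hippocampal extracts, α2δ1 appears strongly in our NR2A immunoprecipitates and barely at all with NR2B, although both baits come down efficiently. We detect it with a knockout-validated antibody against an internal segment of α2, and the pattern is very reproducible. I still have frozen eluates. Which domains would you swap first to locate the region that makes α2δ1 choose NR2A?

A blot reports only those forms of a protein that its antibody recognizes, and different partners may carry different forms. Your NR2B precipitate could therefore contain α2δ1 that the internal antibody misses. Neither repetition nor knockout validation excludes this, and there may be no preference for chimeras to map.

Start with those frozen eluates. Reduce them and run replicate blots, including input and IgG precipitate on each. Use an α2 N-terminal antibody for the main reading, a δ1 antibody for confirmation, and your current one for comparison.

If both new probes reproducibly place NR2B above IgG, the association is shared. Should their signals also be similar for the two subunits after allowing for bait recovery, shelve the chimeras. If both still favor NR2A, begin with whole-domain swaps and score those with both probes too.

Also divide each unsaturated internal signal by its N-terminal counterpart. A lower ratio for NR2B, persisting when N-terminal signals are matched, points to unequal recognition. Avoid attributing that to sugars yet, since evidence for the effect is scant and its mechanism is unsettled.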